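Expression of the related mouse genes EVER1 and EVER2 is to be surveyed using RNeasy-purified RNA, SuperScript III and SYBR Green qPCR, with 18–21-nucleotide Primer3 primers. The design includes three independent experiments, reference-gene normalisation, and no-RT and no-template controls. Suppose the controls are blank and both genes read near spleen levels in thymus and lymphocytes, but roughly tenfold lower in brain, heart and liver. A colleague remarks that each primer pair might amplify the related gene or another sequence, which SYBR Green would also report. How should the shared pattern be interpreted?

The obvious reading is that both genes are preferentially expressed in lymphoid tissue. The blank controls argue against genomic DNA, reagent contamination and template-independent primer dimers, and a reproducible tenfold difference, about 3.3 cycles, is well beyond ordinary qPCR scatter.

Those controls would not reveal amplification of the wrong cDNA, and if both pairs detected the same transcript, the profiles would indeed match. For that to happen, however, both primers in a pair would need to bind the other gene well, particularly at their 3' ends. EVER1 and EVER2 are substantially diverged paralogues whose relationship is evident mainly at the protein level. Their nucleotide sequences differ enough that an 18–21-nucleotide primer would normally meet several mismatches, and two such mismatched primers amplify very poorly.

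An unrelated product is a weaker explanation still. It would require two suitably spaced, opposing primer sites in a transcript that also happened to be enriched in lymphoid tissue, and that accident would have to occur for both pairs to generate the whole pattern. The routine melt curve would usually expose an extra product. Meanwhile, similar profiles are biologically unsurprising, because the two genes are neighbours and their proteins work together.

The straightforward interpretation holds: EVER1 and EVER2 are both expressed most strongly in spleen, thymus and lymphocytes among the samples surveyed, with roughly tenfold lower transcript levels in brain, heart and liver.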